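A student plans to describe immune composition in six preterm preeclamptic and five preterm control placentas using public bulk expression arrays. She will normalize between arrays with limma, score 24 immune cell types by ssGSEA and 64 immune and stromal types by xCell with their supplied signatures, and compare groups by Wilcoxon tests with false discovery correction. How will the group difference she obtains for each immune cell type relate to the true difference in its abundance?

Both methods measure how highly a set of marker genes ranks within each sample. A score difference tracks abundance only if those genes come mainly from the named cell type and their expression per cell is similar between groups.

The main risk is that the supplied signatures were not built for placenta. Villous tissue is dominated by trophoblast, stroma and endothelium, and its principal resident immune cells are fetal Hofbauer macrophages. Many of the scored lymphocyte and dendritic subsets are so scarce that their transcripts lie near array background. For a population supplying roughly 0.1% of the RNA, even a doubling can be outweighed by a modest change in trophoblast expression of the same genes. Preeclampsia produces widespread hypoxic and inflammatory expression changes, so interference of that size is likely. Normalization cannot identify a transcript's source, and xCell's spillover correction does not model trophoblast. Agreement between the methods offers limited reassurance because both read the same expression data.

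The controls add a second ambiguity. Preterm delivery without preeclampsia often involves labour or infection, which can recruit and activate myeloid cells. An apparent decrease in preeclampsia could therefore reflect inflammation in the controls.

The testing also limits what can emerge. With six versus five samples, the smallest exact two-sided Wilcoxon p value is about 0.004, so even one perfectly separated cell type would not survive correction across 24 tests on its own. Several correlated scores could pass together because of one shared expression change.

The obtained differences will therefore have no dependable relationship to the true differences, in size or, for rare types, even in direction. Large shifts in abundant populations such as macrophages have the best chance of being captured. She should report differences in signature enrichment, check the driving genes against placental single-cell references, and confirm any abundance claim by tissue staining or flow cytometry.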